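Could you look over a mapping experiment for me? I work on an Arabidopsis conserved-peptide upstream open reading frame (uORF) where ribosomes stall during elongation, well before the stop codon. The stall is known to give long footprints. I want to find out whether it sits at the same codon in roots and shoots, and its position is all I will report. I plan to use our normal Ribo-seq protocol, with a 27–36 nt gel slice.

Your protocol suits this question. That slice becomes a concern when you compare occupancy on a uORF with occupancy on its main ORF, or measure a pause at a stop codon. Arabidopsis ribosomes also leave footprints of roughly 21–25 nt, which can be concentrated near starts and stops and which run below the slice. Labs recover them in different proportions, so someone making those measurements should collect both sizes and check whether excluding the short ones matters.

You, however, are locating an elongation stall that gives long footprints. The fragments that mark its position are the ones you already collect.

1. Prepare replicate root and shoot libraries under the same digestion conditions.
2. Align the reads and confirm three-nucleotide periodicity on annotated coding regions.
3. Calibrate the P-site offset for each read length in each library, so that differences in trimming do not look like movement of the stall.
4. Plot P-sites along the uORF and compare the peak codon between organs and replicates.

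Go ahead with the 27–36 nt slice.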